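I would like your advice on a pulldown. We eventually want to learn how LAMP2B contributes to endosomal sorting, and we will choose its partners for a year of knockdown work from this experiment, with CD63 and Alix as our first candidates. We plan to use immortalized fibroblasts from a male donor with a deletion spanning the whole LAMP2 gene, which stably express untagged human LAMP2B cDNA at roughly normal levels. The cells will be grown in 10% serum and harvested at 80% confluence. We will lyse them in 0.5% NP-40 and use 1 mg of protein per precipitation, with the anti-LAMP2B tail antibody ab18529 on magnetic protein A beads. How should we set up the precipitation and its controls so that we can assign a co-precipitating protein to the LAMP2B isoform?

My first worry with a LAMP2 antibody would be cross-reaction with LAMP2A or LAMP2C. Here, though, the whole gene is deleted from the donor's only X chromosome, and the cDNA supplies only LAMP2B, so neither can contribute. Roughly normal expression and the absence of a tag also ease my concerns about artificial binding.

Would nonimmune IgG be an adequate control? It reveals proteins that stick to beads or immunoglobulin, but misses anything this particular antibody recognizes besides LAMP2B. IgG could be clean while an off-target protein and its partners come down convincingly. Peptide competition could mislead too, because it would also block cross-reactive binding. The same antibody in the deletion cells without LAMP2B tests this directly.

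Those cells may differ in endolysosomal composition, however, so a protein could be missing from their precipitate simply because it is scarcer in their lysate. I also wonder about the short cytoplasmic tail, where the antibody might compete with a cytosolic partner such as Alix. That risks false negatives, so I would not exclude a candidate on absence alone.

I would therefore run ab18529 precipitations from the LAMP2B cells and the parental deletion cells, ideally carrying empty vector, in three independent preparations. I would use 1 mg of cleared lysate each, equal antibody and beads, about two hours of binding at 4 °C, and identical washes in lysis buffer. I would select proteins reproducibly enriched with LAMP2B over the deletion control.

As precautions, I would compare each candidate's input levels in both lines, and blot for an unrelated lysosomal membrane protein, since incompletely dissolved membrane could carry CD63 along.

I am fairly confident this will identify LAMP2B-associated proteins, though unsure that CD63 or Alix will be among them. A hit would be assignable to LAMP2B without showing that it binds directly or cannot also bind the other isoforms.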